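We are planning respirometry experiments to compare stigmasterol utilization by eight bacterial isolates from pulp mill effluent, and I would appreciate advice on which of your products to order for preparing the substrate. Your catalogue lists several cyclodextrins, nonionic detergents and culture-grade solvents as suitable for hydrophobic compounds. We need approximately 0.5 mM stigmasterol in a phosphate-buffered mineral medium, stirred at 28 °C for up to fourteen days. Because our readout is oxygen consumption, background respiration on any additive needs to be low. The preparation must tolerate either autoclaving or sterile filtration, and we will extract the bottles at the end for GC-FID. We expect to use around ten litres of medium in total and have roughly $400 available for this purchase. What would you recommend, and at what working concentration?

I recommend randomly methylated β-cyclodextrin, starting at 1.5% (w/v), because it dissolves sterols well and resists biodegradation. Ten litres needs 150 g, plus 2.1 g of stigmasterol. Order about 250 g in a standard grade, checking the current price, as cell-culture grade could exceed your budget.

Also order 5 g of tyloxapol to use at 0.05%. Some cholesterol degraders need one carrier and some the other, and the same may hold for stigmasterol. Before scoring an isolate negative, retest it with tyloxapol and with no carrier, using autoclaved, unfiltered suspensions and matching sterol-free controls.

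- Prepare 100 mL first. Stir stigmasterol into a tenfold cyclodextrin concentrate at 60 to 80 °C, sonicate and dilute. Stigmasterol is stubborn, so increase to 2 to 2.5% final if crystals persist.
- Filter through 0.2 µm PES and confirm the concentration by GC, since filtration removes undissolved sterol.
- Run each isolate with carrier alone to measure background, and on succinate with and without it to check inhibition.
- Extract whole bottles three times with ethyl acetate, adding cholestanol beforehand and checking recovery, because cyclodextrin retains sterols.

Hydroxypropyl-β-cyclodextrin is gentler if an isolate is inhibited, but dissolves less sterol. If cost or solubility defeats you, autoclave finely ground stigmasterol in the medium and sonicate it. This gives no additive background, although dissolution may limit rates and isolates that need a carrier will look negative. Avoid Tweens and residual ethanol, which many bacteria respire readily.

Complete oxidation would consume about 650 mg of oxygen per litre, so choose your headspace and measuring range accordingly.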